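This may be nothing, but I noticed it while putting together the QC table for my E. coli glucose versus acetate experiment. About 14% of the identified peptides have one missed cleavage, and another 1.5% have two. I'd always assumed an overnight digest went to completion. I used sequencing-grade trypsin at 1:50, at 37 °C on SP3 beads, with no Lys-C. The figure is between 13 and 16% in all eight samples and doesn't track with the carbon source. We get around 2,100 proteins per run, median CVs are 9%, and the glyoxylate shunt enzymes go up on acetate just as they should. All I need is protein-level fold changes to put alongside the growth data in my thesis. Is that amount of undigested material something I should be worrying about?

No, you don't need to worry. About 14% of peptides with one missed cleavage and 1.5% with two is normal for a good overnight digest with trypsin alone, and your data are suitable for protein-level fold changes.

Overnight digests never quite go to completion. Trypsin cuts slowly where lysine or arginine sits near acidic residues or beside another lysine or arginine, so some of those sites survive. Your figure also doesn't mean that 14% of the protein went undigested. It counts identified peptides that still contain an internal site, however faint their signals are.

What matters for quantification is that digestion is consistent. Yours runs from 13 to 16% with no relation to carbon source, so its effect largely cancels in the ratios. The 9% median CVs show that the measurements are reproducible, 2,100 proteins is good coverage for E. coli, and the glyoxylate shunt gives you a biological positive control.

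To finish the analysis, I would do the following:

1. Keep the search set to allow two missed cleavages, and leave those peptides in the quantification, since removing them discards useful measurements.
2. Put the per-sample percentages in your QC table, with a sentence such as, "Peptides with one missed cleavage made up 13 to 16% of identifications in all eight samples, with no association with carbon source."
3. Calculate fold changes from normalised log2 protein intensities, and report them with p-values adjusted for multiple testing. List proteins seen on only one carbon source separately, as they have no measured ratio.

Adding Lys-C would probably lower the figure, and could be worthwhile if you later need absolute quantification from a few chosen peptides. For this experiment there is nothing to repeat, and any further replicates should use the same protocol so that they stay comparable.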